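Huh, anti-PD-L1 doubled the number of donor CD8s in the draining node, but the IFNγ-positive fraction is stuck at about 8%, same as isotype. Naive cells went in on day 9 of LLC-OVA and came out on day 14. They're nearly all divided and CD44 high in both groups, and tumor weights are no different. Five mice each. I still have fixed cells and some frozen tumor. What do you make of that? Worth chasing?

It looks as though PD-L1 blockade expanded the cells without changing their differentiation, which is plausible and worth one focused follow-up. You do have roughly twice as many IFNγ-positive cells, and unchanged tumor weight says little after five days in a model as resistant as LLC.

I'd consider three explanations, in this order:

1. Priming is producing stem-like cells with little effector function, as is common in tumor-draining nodes. Stain your fixed cells for TCF1, T-bet, granzyme B and TOX, if the fixation suits nuclear staining. Similar TCF1-high, granzyme-low profiles in both groups would support this.

2. The effectors have left or mature in the tumor. If the frozen tissue can be sectioned, stain for the congenic marker and granzyme B. Otherwise, qPCR for Cd8a, Ifng and Gzmb gives a rough answer, though it includes host cells.

3. The restimulation was weak. Host CD44-high CD8s in your existing files should respond well if you used PMA and ionomycin. With peptide, you need an immunized control.

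Start with the fixed cells. If they lack effector markers, repeat with that immunized control, fresh tumor analysis and a later harvest around day 18 to 21, endpoints permitting. Add an IL-2 complex or agonist anti-CD40 arm to ask whether a missing signal restores function. In melanoma lung nodules, division with little IFNγ can set in within a week of seeding, while better priming on day 1 probably reflects the injection itself. Models differ, so check LLC with a day 1 transfer group, treating it as a positive control. If the tumor already holds good effectors, this is ordinary node biology and I'd leave it there.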